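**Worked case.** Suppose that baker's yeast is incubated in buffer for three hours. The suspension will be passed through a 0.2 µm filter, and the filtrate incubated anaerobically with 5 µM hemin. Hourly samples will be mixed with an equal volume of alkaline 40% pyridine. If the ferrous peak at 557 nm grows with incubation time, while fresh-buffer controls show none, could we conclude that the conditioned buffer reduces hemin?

A harsh reagent can manufacture an apparent activity by injuring the cells in a sample. On yeast pellets, 40% pyridine inflates the ferrous peak, probably through leakage of reductants. Pellets are therefore washed in 10% for 1–2 minutes, and the extract is raised to 20% after separation.

That artefact requires cells to be present when the solvent arrives. Here the filter has removed them, leaving pyridine nothing to break open.

The ordinary interpretation holds: something in the conditioned buffer reduces hemin. Use the 40% stock as planned, scan before and after dithionite, and report the slope of percent reduced against incubation time.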